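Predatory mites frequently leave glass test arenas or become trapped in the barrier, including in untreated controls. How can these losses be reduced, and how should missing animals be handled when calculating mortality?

Control losses usually mean that the mites are searching for food, water or shelter, so fix the arena conditions first. In order of priority:

1. Provide pollen or suitable prey centrally from the start, replenish it every two to three days, and keep water accessible. Hold about 25 °C and 60 to 90% humidity, with even light and no strong draughts.
2. Transfer uniformly young protonymphs with a fine, damp brush once residues have dried, replacing injured ones immediately.
3. Keep glue barriers narrow and wet paper saturated without flooding the glass. Check for bridges and gaps.

Try a few untreated arenas, checking at 1, 24 and 72 hours. Immediate losses suggest handling, while later ones suggest food, water or a failing barrier. If losses persist, use ventilated closed cells, or leaf discs if your protocol allows.

For the usual Typhlodromus pyri glass test, count escaped and trapped mites as dead at day 7, keeping the starting number as the denominator. Apply Abbott's correction, and repeat the test if combined control mortality exceeds 20%.

Record dead, trapped and missing mites separately, searching under the glass edges first. Also report mortality with lost mites excluded from both numerator and denominator. If losses rise with dose, repellency may be contributing, and the comparison shows whether it changes your conclusion.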